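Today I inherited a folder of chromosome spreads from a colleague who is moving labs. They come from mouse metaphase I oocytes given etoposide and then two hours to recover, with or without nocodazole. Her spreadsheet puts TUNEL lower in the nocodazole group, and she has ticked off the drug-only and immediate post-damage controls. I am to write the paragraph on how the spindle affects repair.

Most people would compare the means and write that nocodazole improves repair. But damaged bivalents recovering without microtubules become disorganised, and their remaining breaks probably label poorly. Her controls can't reassure me, because one lacks damage and the other lacks recovery time.

I'll count cruciform bivalents in both recovered groups first, and distrust the intensity comparison if they differ. My paragraph will describe the drop as probable under-detection. Before saying repair is better or worse, I need comet assays that include oocytes damaged and then recovered in the drug.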